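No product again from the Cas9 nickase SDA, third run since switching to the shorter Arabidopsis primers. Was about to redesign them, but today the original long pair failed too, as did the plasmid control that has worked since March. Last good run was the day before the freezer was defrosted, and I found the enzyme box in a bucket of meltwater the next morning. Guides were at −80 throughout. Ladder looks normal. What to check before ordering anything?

The enzymes are my best bet, since the long primers and plasmid control have now failed after the box sat in meltwater. The short primers haven't had a fair test, so the redesign can wait. Guides at −80 are unlikely culprits, and the normal ladder largely clears the gel and stain.

Quickest check is to borrow good enzymes and run the plasmid with the long primers, using fresh buffer, dNTPs and template dilution. I'll compare all old enzymes with all borrowed, then put each old one singly into the borrowed set, including any single-strand binding protein. That catches several dead components at once. A no-template tube goes alongside, since water may have got under the caps.

If there's nothing to borrow, I can test each activity for 30 to 60 minutes at 37 °C beside an untreated control. The nicking enzyme should convert a supercoiled plasmid carrying its site to the slower open circle on agarose. Cas9 nickase should do the same to the control plasmid, with each guide tested separately, while nicking without guide or smearing would suggest nuclease contamination. The polymerase should extend a primer annealed to a longer oligo, giving a shift on polyacrylamide. I'll use normal working amounts and take an early time point, because excess enzyme can hide partial loss.

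If all three pass, the binding protein is next, checked by gel shift of single-stranded DNA. If fresh buffer and dNTPs alone restore the reaction, the enzymes can stay. If even the borrowed set fails, I'll try fresh primer dilutions and unopened guide aliquots.

Then I'll order whatever failed, plus anything cloudy or fuller than it was, or the whole set if testing would cost more than replacing it. Once the control is back, I'll compare short and long primers side by side on the same Arabidopsis DNA, and put backup enzyme aliquots in a second freezer. If only the short pair fails, I'll check that each 3′ overhang beyond the Cas9 flap still has its own Tm above 50 °C, since first-round strands appear to end at the opposite Cas9 and can pair only with that part.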